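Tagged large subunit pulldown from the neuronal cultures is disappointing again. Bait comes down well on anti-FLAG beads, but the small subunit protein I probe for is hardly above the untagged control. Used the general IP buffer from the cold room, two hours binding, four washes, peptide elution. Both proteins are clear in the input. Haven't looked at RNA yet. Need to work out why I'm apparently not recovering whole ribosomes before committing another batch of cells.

My first suspect is the general IP buffer. These often contain EDTA and no magnesium, which splits the subunits and would give exactly this result. I'll check the recipe first.

For lysis, washes and elution, I'll make RNase-free 20 mM HEPES pH 7.4, 150 mM KCl, 10 mM MgCl2, 0.5 mM DTT and 100 µg/ml cycloheximide. Lysis gets 1% NP-40, RNase inhibitor and EDTA-free protease inhibitors, and washes get 0.1% NP-40. Everything stays cold.

If the old buffer looks fine, the bait may sit mostly in free 60S subunits or be unincorporated, especially if overexpressed. RNA from leftover eluate or beads should tell me. Seeing 28S without 18S means isolated large subunits, seeing neither suggests free bait, and a smear suggests RNase. Both at about 2:1 would mean I have whole ribosomes and the blot is the weak point. Low yields may need a Bioanalyzer Pico chip or RT-qPCR.

Before committing a batch, I'll lyse one dish in the new buffer and split it, adding 25 mM EDTA to half. Recovering 18S only without EDTA would show the fix works. If both fail, I'll locate the bait on a gradient, then lower its expression or move the tag if it's missing from polysomes.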